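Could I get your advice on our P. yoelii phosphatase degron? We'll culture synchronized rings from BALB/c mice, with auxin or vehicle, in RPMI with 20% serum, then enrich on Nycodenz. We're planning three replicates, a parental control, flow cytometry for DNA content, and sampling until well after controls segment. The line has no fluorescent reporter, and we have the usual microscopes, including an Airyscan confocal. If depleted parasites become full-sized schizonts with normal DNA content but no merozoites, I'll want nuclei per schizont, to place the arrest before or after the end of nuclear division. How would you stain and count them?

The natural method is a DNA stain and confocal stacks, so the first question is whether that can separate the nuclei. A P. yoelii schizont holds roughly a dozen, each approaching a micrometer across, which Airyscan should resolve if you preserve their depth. But would every resolved spot be a nucleus in an unsegmented cell? The envelope stays intact while Plasmodium chromosomes separate, and the final division coincides with merozoite formation. Your arrested parasites could thus have separate chromosome sets inside undivided nuclei, which a DNA stain at any resolution risks presenting as finished division.

I would make two counts from each culture, Hoechst foci and Giemsa-stained nuclear bodies, comparing each with segmented controls, where they should roughly agree. Plentiful foci with few Giemsa nuclei would suggest that the final division failed. If both counts are low, suspect segregation, and if both are normal, suspect segmentation alone. Giemsa can merge crowded nuclei, so report both numbers and reserve a firm claim until you have imaged the envelope.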